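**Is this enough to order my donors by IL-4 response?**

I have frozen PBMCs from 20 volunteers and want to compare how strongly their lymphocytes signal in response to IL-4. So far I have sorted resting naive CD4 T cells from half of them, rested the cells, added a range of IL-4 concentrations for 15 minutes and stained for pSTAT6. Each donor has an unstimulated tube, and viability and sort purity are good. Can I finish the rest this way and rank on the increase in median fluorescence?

**Best answer**

Your cells are resting naive CD4 T cells, which have essentially no functional IL-13 receptor. They sense IL-4 through IL-4Rα and the common gamma chain, and that makes your plan reasonable.

The cell type matters because a similar experiment on human B cells can mislead, particularly with IL-13. B cells express IL-13Rα1, including a truncated version whose abundance depends on the donor. It still drives STAT6 phosphorylation but opposes later gene induction, so a weak functional responder can look excellent at 15 minutes. There, you would rank on next-day CD23 above a matched untreated culture and use pSTAT6 as supporting information.

The signal in your tubes does not pass through that chain. You are also asking about signaling strength, which pSTAT6 measures directly. I would finish as follows:

1. Keep the thawing, sorting and resting conditions the same as for the first half.
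2. Use the same IL-4 lot and dilution series, with an unstimulated tube for everyone. Stagger additions so that each tube gets exactly 15 minutes at 37°C.
3. Fix, permeabilize and stain as before, and keep the cytometer settings constant. Rerun a donor from the first half in each new batch to reveal drift.
4. Gate on single naive CD4 T cells and calculate stimulated minus unstimulated median pSTAT6 fluorescence at each dose.
5. Rank everyone at one shared concentration on the rising part of the curve. If you also want sensitivity, fit the full curves and report EC50 separately.
6. Repeat the highest and lowest donors from new vials, and call donors tied when their difference is smaller than the variation between repeats.

Describe the result as early IL-4 signaling in naive CD4 T cells. You have no reason to add an overnight assay for that comparison.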